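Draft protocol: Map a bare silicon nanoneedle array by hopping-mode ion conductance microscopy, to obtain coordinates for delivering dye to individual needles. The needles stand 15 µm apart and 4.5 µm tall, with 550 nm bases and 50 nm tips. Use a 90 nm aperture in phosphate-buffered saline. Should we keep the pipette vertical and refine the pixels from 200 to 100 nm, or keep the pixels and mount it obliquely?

Comments: One option changes where the probe samples, and the other changes how it meets the target. When a surface responds too weakly to trigger a detector, visiting it more often doesn't strengthen the response.

These walls lean only about 3° from vertical, so they probably block little current as an upright pipette descends beside them. Finer pixels improve the chance of landing on an apex, but leave wall sensitivity unchanged. The map could lack most of your targets.

Choose the oblique mount, because steep needles that disappear from above can register when approached from the side.

1. Set both pipette and hopping axis to 33° above the substrate. This is a working value, and no critical angle is established.
2. Make hops longer than 8.3 µm, and allow for a shadow of about 7 µm behind each needle.
3. Correct the slope and rotate the data into substrate coordinates before extracting positions.
4. Check spacing and damage on a spare array by electron microscopy.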